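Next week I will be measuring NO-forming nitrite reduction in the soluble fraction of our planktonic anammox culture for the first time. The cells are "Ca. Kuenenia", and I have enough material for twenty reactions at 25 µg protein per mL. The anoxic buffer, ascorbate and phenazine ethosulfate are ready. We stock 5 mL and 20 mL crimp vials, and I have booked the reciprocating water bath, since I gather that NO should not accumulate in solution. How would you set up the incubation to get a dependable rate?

Use the bath for warmth and leave its motor off. Despite the sensible argument about gas transfer, agitation has been found to reduce activity in this kind of extract. Let headspace do the work instead: put 0.3 mL in each 20 mL vial, and the slowly formed NO should escape within minutes. Hold the vials motionless and dark at 30 °C, following nitrite for two to four hours. Support for this advice is slim and nobody knows the mechanism, so you could compare moving and motionless replicates, giving each set extract-free blanks. Shake only if that shows a clear gain.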